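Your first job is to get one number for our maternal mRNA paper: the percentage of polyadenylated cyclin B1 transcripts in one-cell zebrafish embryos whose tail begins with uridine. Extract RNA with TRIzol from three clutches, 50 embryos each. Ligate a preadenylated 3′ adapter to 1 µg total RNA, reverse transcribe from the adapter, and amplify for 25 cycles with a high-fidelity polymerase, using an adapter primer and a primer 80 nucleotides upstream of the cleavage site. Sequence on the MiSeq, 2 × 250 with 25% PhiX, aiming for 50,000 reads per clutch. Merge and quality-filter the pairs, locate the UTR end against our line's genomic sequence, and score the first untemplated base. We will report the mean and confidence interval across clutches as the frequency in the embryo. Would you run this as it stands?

The number is only the frequency in the embryo if tails beginning with U are counted as efficiently as all the others. TRIzol extraction without oligo(dT) selection should retain short and long tails alike, and 50,000 reads is ample unless the event is very rare.

The adapter will then join any available 3′ hydroxyl, including transcripts that have lost their poly(A) and gained a few uridines. Those would score as positive without being polyadenylated, so the definition needs to require an A tract after the first base. Ligase preferences matter less when that base is far from the end, but could matter for very short tails.

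Reverse transcription from the adapter avoids internal oligo(dT) priming. Polymerase slippage mostly changes the length of the A tract, leaving the first base intact, although copying errors set a floor if U is rare. My larger concern is that 25 cycles, followed by clustering, can favour short tails. Uridylation is associated with short tails, so recovery could depend on the very feature we are counting. As an illustration, a 3% advantage per cycle becomes about twofold overall.

On the MiSeq, the read from the UTR side reaches the junction after roughly 80 bases, before the homopolymer degrades its quality. Its mate must cross the tail first. Merging and filtering could therefore discard long-tailed molecules whose junction was read perfectly well, compounding the PCR bias. All three clutches would share these distortions, so a tight confidence interval would not expose them.

At scoring, our own genomic sequence takes care of polymorphisms. An added U that matches the next genomic base remains indistinguishable from a templated one, which limits the measurement to identifiably untemplated U.

I'm confident the protocol cannot yet support an absolute frequency, though the actual bias could prove small, so I would not run it unchanged. I would score the junction from the unmerged UTR-side read, requiring a following A tract. I would also add barcoded synthetic RNAs before ligation, with short and long tails beginning with U or A in known proportions, and report an embryo frequency only once their recovery and miscall rates support or correct it.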